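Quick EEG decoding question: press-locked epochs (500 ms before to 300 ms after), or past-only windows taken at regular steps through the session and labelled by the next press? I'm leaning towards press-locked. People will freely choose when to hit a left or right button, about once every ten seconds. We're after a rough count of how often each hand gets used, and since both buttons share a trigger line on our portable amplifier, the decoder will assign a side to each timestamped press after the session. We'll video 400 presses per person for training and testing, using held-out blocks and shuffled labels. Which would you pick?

The shared trigger line loses the identity of the button but keeps the time of every press. Since decoding happens after the session, that timestamp and the EEG on both sides of it will be available in real use, just as in training. Including 300 ms after the press therefore borrows nothing that the decoder will later lack.

What does pressing do besides send a trigger? It produces touch and proprioceptive responses over the opposite hemisphere, adding to the lateralized motor preparation. It may also bring muscle activity or a glance towards the hand. Those would complicate a claim about intention, but for counting hand use, any signal that reliably identifies the side is helpful.

Could one press contaminate the next epoch? At about ten seconds apart, 800 ms epochs will rarely overlap, and most post-movement activity will have subsided. Filtering can smear later activity backwards, but you are making no claim about when the information appears.

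Wearing a portable system for over an hour brings electrode drift, which could masquerade as hand information if someone favours one side for a stretch. Held-out blocks limit that shortcut, and shuffled labels provide a chance reference. The video supplies labels independently of the EEG, so your planned test will also show whether errors favour one hand enough to distort a rough count.

And what would regular stepping do? Many windows would fall seconds before the movement, perhaps before the person had chosen, yet would still carry a left or right label. You would dilute the training data, discard the sensory response, and have to merge several predictions into one per press. That effort makes sense when a system must act before the press or without knowing its time, and yours needs to do neither.

I'd pick the press-locked epochs, from 500 ms before to 300 ms after, with the validation you have already planned.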